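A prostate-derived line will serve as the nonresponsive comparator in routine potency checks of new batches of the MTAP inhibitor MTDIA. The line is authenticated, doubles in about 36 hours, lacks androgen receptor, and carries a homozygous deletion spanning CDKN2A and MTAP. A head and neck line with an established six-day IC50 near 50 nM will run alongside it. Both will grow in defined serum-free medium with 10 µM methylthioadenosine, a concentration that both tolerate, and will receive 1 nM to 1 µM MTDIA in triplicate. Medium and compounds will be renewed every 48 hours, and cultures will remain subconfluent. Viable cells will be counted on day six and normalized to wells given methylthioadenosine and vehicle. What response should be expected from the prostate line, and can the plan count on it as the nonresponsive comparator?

MTDIA inhibits growth by blocking MTAP, which prevents cells from clearing methylthioadenosine and salvaging adenine and methionine from it. A line with a homozygous deletion of the gene has no enzyme to inhibit and is already in the state that the drug produces. Its prostate origin and lack of androgen receptor do not alter that reasoning, and authentication makes a mistaken identity unlikely.

Cells lacking MTAP can be unusually sensitive to methylthioadenosine itself, partly because it inhibits PRMT5. Here, however, the line tolerates the chosen concentration, and the reference wells contain the same amount. Any burden from the metabolite is therefore included in the baseline. An indirect drug effect could arise if serum supplied MTAP activity, since MTDIA would then preserve methylthioadenosine that was being destroyed in the vehicle wells. Defined serum-free medium removes that route, and renewal every 48 hours keeps exposure similar across the plate.

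A flat curve could also be uninformative if the cells barely grew or the compound had decayed. A 36-hour doubling time allows about four doublings in six days, and subconfluent cultures leave room for inhibition to show in a direct cell count. The head and neck line tests the activity of the same batch at the same time, over a range that comfortably brackets its 50 nM IC50. Toxicity through another target cannot be excluded absolutely, but nothing given suggests it at 1 µM or below. A reproducible decline with a particular batch would be useful evidence of an impurity or a preparation error, which is one reason to include a comparator.

The prostate line should therefore remain near 100 percent of its control count across the whole range, within ordinary counting variation and with no measurable IC50, while the responsive line supplies the potency estimate. Confidence in this expectation is high because it rests on the absence of the target, with the main indirect route removed by the medium. The plan can count on this comparator and should proceed as written.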